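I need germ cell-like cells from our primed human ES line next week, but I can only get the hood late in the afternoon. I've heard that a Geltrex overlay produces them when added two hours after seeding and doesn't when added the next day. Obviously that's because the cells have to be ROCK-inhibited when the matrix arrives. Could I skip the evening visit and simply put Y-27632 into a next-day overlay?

On reflection, my "obviously" goes too far. What I can rely on is that the two-hour schedule gives germ cell-like cells by day 3, while next-day cultures are mostly epiblast-like or amniotic on day 5 and lack them. Needing to meet the matrix while single and ROCK-inhibited is only one possible explanation, since time from seeding could matter in itself and the scoring days differ as well. Besides, extra inhibitor won't make cells single again once they have clustered overnight.

I should therefore reproduce the early schedule intact and give my shortcut only some spare wells.

First, I'll make one suspension and plate it at 30,000 cells/cm² on 1% Geltrex, in mTeSR with 10 µM Y-27632. I need enough wells for three groups and two harvests.

Second, I'll come back two hours later and put the early group into 4% (v/v) Geltrex medium, with the inhibitor still included. I don't need BMP4.

Third, at 24 hours, the early and ordinary late groups will get 4% Geltrex without inhibitor. The shortcut group will get its first overlay then too, with Y-27632 for one more day. After that, everything gets fresh, inhibitor-free Geltrex medium daily.

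Fourth, I'll fix wells from each group on days 3 and 5 and work out the proportion of all cells that co-express TFAP2C, NANOG and SOX17. I'm looking for a few percent in the early group at the first harvest. Seeing amnion-like cells mustn't reassure me, because they appear with either overlay time.

A clear early lead on both days would support that schedule as a package. Late wells catching up would mean induction was just delayed, and nothing anywhere would send me to check the line, matrix and stain. The shortcut can replace the evening visit once its own counts repeatedly match the early ones. Next week, I'm staying the extra two hours.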